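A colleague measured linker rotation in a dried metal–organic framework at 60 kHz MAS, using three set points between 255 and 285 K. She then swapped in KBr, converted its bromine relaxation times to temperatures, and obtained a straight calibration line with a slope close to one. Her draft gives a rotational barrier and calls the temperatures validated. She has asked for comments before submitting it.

Repeat the calibration with both KBr observables and a methanol standard before quoting the barrier. A slope of one is not validation, because the rotor's excess temperature may fall as the gas warms. Around ambient temperature, T1 can produce that slope while overstating the real change by half, leaving the barrier roughly a third low. The two KBr readings can also be about 10 K apart.

Keep the original speed, flows and set points. Alongside each T1, record the ⁷⁹Br shift in ppm, subtract field drift, and use T = T_ref − (δ − δ_ref)/0.025, with the reference taken under slow spinning at a known temperature. Next, measure the hydroxyl–methyl spacing Δ, in ppm, of sealed neat methanol. From 180 to 330 K, T = 409.0 − 36.54Δ − 21.85Δ².

Refit on methanol's temperatures if either KBr method confirms their span within 1–2 K. Should no two agree, give all three barriers, unaveraged. List differences in absolute temperature too, and note that external standards omit the framework's own radiofrequency heating. Reports on this problem conflict, so the original barrier may survive, but it needs this check.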